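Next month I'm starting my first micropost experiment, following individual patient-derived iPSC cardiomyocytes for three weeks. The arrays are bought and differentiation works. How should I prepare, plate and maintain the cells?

I'd mature the cells as a monolayer to about day 30, then plate sparsely onto posts coated only on their tips. Do a practice run now, because three-week survival is the hard part.

- Purify with about four days of lactate if needed. In the practice run, return half to regular RPMI/B27 and keep half in lactate throughout (glucose-free RPMI with glutamine, B27 with insulin, 4 mM sodium DL-lactate). On gels, single cells returned to glucose can start stronger but weaken and die sooner. This varies between labs and may not hold for posts or patient lines, especially with mitochondrial defects, so choose by force and survival over the full three weeks.
- Treat arrays with UV ozone for seven minutes, stamp with 50 µg/mL fibronectin, sterilise and wet through ethanol, label with DiI, and block with 0.2% Pluronic F-127 for 30 minutes, unless the supplier specifies otherwise. Keep them submerged afterwards so the posts don't collapse. Try laminin if attachment is poor.
- Dissociate gently with TrypLE, strain, and seed around 5,000 to 10,000 cells/cm² in their current medium with 10% knockout serum replacement and 10 µM Y-27632. Remove both additives after 24 hours.
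- Change half the medium every two days, and take baselines around day five.
- Record once or twice weekly at 37°C, paced at 1 Hz or just above the spontaneous rate. Keep calcium consistent, ideally near 1.8 mM, as RPMI has only about 0.4 mM.

Map cells against an array corner, and start with about three times as many as you need. Run a control line alongside, ideally isogenic, across three differentiations. If too few survive the pilot, plate fresh arrays from the ageing monolayer for each time point.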